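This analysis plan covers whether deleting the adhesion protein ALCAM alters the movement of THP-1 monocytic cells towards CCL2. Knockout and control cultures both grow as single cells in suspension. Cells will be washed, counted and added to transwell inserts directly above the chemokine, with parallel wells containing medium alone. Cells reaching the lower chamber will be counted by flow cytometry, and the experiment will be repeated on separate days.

Immediate loading will be retained. It can hide an adhesion protein's effect when controls are normally held back by junctions, because dissociation frees them to migrate like knockouts. Such cells need dense seeding and starvation on the membrane before they meet attractant. These cultures already live as separate cells, so harvesting destroys no junctions and there is no layer to rebuild. We will divide the knockout count by the matched control count for each day, report the medium-only wells alongside, and interpret the comparison as single-cell chemotaxis.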